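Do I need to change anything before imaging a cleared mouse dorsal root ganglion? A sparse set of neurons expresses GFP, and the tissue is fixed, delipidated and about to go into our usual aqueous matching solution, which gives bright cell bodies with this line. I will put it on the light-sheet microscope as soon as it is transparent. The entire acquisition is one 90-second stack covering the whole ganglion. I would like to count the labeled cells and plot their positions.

Your usual preparation is suitable. The medium deserves extra attention when cleared GFP tissue is imaged over days or through many repeated passes. GFP then bleaches in the light and fades while standing at room temperature, so regions recorded late can look sparsely labeled. For those runs, it is worth adding 1% (w/w) EDTP (Quadrol) to the matching solution, mounting gel and bath.

Your whole dataset comes from a single 90-second stack. Storage fading over that interval is negligible, and there are no later tiles or passes to suffer from accumulated exposure. The cells are already bright, so go ahead as follows.

1. Equilibrate the ganglion in your normal solution, protected from light, until it is transparent throughout. A cloudy center would blur the deepest cells.
2. Check that the solution's refractive index suits the objective, and fill the chamber with the same batch.
3. Mount the ganglion as you normally do, remove any bubbles and let it settle so that it does not drift.
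4. Use a brief, low-power preview to align the sheet and set the stack limits just beyond the tissue.
5. Choose an exposure that lifts the cell bodies clearly above background without saturating them. Set the plane spacing so that each cell appears in several planes.
6. Acquire the stack, and save the raw images with their voxel dimensions and settings.
7. Subtract background and detect cells in three dimensions, so that a neuron spanning several planes is counted once.
8. Inspect the detections at shallow and deep positions, separate any touching cells and export the coordinates.

You can report the resulting count and map as the distribution of labeled neurons in this ganglion, with no correction for acquisition time.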